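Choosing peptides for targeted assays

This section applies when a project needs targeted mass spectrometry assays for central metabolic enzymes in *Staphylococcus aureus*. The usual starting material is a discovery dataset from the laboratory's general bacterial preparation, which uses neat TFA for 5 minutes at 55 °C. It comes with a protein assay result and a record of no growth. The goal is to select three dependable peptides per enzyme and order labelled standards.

1. Hold the order until extraction has been validated by peptide counts. In this species, the general preparation may reveal only about one peptide for every three found after bead-beating, leaving good candidates off the list. Neither accompanying record detects this.
2. Split a culture of the project strain into six portions, and process three with TFA. A local comparison matters because the size of the loss rests on limited evidence.
3. Bead-beat the others in buffered 8 M urea without heating. Use 0.1 mm silica at 6.5 m/s for three 45-second periods, 90 seconds apart. The beating matters much more than the buffer.
4. Clean up by SP3, digest and inject equal peptide amounts under one acquisition method. Switch off match-between-runs so that transferred identifications cannot hide losses.
5. Compare fully cleaved peptides, proteins with at least two peptides, and precision. Adopt beating unless TFA is comparable, because shallow data restrict assay design.
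6. Select unique, reproducible peptides from the chosen preparation and use it for all later samples. Standards added afterwards cannot correct for extraction losses.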